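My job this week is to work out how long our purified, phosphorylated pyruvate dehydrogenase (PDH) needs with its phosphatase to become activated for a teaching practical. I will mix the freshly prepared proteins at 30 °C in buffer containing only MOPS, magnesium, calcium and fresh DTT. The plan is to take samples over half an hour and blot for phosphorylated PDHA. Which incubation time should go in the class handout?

I am treating phosphate loss as a sign of activation, so I should think about when that reading fails. In HEK293T cells given peroxide, inhibitory PDHA phosphorylation drops while activity also falls, because reversible oxidation of cysteines on the DLAT subunit inhibits the complex independently. Peroxide inhibits purified PDH too, so working without cells is no protection in itself. Results on this differ between labs, and with an oxidant in the tube I would check for myself by measuring activity beside the blot.

My tube, though, holds fresh protein in a reducing buffer with no oxidant. The DTT will keep those cysteines reduced over this short incubation. What changes is the phosphate, and removing it activates PDH. The ordinary time course answers the question.

1. I will make up the buffer on the day as planned, and warm the PDH in it to 30 °C.

2. I will remove a starting sample, then add phosphatase at the same ratio the class will use. A second tube will receive buffer instead, to show that any loss of signal depends on the phosphatase.

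3. At 2, 5, 10, 20 and 30 minutes, I will transfer equal volumes into SDS sample buffer and heat them to stop the reaction.

4. I will blot for phosphorylated and total PDHA, keeping both signals within the linear range of detection.

5. For each sample, I will divide the phosphorylated signal by the total, then express that ratio as a fraction of the starting value.

6. I will repeat the series with separately prepared reactions and find where the curve levels off near background. If it is still falling at 30 minutes, I will extend the incubation or use more phosphatase.

I will read phosphate loss as activation and put the earliest time that is reliably on the plateau in the handout.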